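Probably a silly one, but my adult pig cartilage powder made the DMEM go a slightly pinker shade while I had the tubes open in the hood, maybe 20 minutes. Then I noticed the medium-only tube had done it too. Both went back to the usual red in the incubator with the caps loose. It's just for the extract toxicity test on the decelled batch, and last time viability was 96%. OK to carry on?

Yes, carry on. DMEM loses CO2 when it sits open in the hood, so the pH rises and the phenol red turns pinker. Your medium-only tube did the same and both recovered in the incubator, so the powder isn't responsible, and 20 minutes of that shouldn't affect the test.

Just let the extract and control medium equilibrate in the incubator with loose caps before they go on the cells.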